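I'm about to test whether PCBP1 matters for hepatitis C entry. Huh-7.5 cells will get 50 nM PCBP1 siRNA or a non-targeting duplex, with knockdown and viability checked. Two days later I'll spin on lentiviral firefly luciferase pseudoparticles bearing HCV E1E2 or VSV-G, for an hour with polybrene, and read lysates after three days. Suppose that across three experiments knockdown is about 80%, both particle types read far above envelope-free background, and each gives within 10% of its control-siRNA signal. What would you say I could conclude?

I start with what a pseudoparticle assay relies on: everything after fusion, from reverse transcription to luciferase production, should be the same whichever envelope is used. PCBP1 binds RNA and influences its stability and translation, so I wonder whether depletion could alter the reporter. To hide a halving of HCV entry, though, it would have to double luciferase output. The VSV-G particles share that reporter and should then rise too, unless their entry happened to fall equally. With both signals within 10% of control, I find that coincidence unlikely.

Next I ask whether the knockdown is adequate. Entry happens about two days after transfection, when siRNA depletion is normally well established, so later recovery matters little. If the 80% refers to protein, that is a reasonable test, although the remainder or the related PCBP2 could support a function needing little PCBP1.

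Finally, I consider how well the particles represent HCV. Huh-7.5 cells support E1E2 entry through receptors such as CD81 and claudin-1, and the signal far above envelope-free background shows that this route is working. Pseudoparticles lack the lipoprotein association of real virions, however, and spinning with polybrene assists attachment. That limits what I can say about initial capture, but leaves receptor-dependent uptake and fusion properly tested.

I would conclude that about 80% depletion of PCBP1 has no appreciable effect on E1E2-mediated pseudoparticle entry into Huh-7.5 cells under these conditions. That is a sound negative result, and it leaves open roles in HCV translation, replication or assembly.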